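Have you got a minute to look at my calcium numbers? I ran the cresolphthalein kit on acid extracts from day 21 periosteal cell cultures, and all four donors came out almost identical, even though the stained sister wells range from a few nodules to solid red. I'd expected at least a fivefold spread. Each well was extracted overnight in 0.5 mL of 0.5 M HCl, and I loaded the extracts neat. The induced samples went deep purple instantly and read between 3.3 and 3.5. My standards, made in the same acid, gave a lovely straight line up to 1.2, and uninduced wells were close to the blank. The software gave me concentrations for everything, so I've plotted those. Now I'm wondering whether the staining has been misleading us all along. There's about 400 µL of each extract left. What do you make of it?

Your calcium assay is saturated, so I'd keep trusting the staining for now. Readings of 3.3 to 3.5 are nearly three times your top standard, where the dye can be used up and most plate readers are at their limit. Very different amounts of calcium then give the same absorbance. The software simply extrapolated the line, so set those concentrations aside.

You have plenty of extract to fix this today. Take 20 µL from the weakest and strongest donors and make serial dilutions of 1:5, 1:25 and 1:125 in the same 0.5 M HCl, so samples and standards still match. Dilute the extract and set up new reactions, because diluting the purple mixture won't recover calcium that the dye never bound. Use calcium-free water and disposable plastic, and keep the sample volume per well unchanged, since extra acid can overwhelm the alkaline reagent.

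Then run everything in duplicate with fresh standards, at two dilutions that land within the curve. Donors may need different dilutions, and the uninduced extracts can stay neat. If the two agree within about 10 to 15% after correction, you can trust the result. Multiply the measured concentration in µg/mL by the dilution factor and by 0.5 mL to get µg of calcium per well. The extracts keep well tightly capped in the fridge.

I'd expect the donors to separate in roughly the order of the staining, though not necessarily fivefold, since red area says little about mineral thickness. If the solid red donor still comes out surprisingly low, re-extract those wells with fresh acid, if you kept them, to check for leftover mineral. If the donors really do match on the curve, dissolve the stain from the sister wells in 10% cetylpyridinium chloride and read it at 562 nm, again diluted into range, as an independent comparison.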